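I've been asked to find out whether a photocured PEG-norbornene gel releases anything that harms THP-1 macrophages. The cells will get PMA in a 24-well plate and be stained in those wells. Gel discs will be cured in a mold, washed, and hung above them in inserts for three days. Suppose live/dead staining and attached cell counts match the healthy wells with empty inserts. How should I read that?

THP-1 macrophages can survive poorly when lifted from plastic and photoencapsulated in PEG. Findings vary between labs, so if I were embedding them, I'd default to casting monocytes and check survival myself. Here, though, the cells stay where they differentiated, and the discs are cured elsewhere. They undergo neither detachment nor curing, so differentiating on plastic is right. Matching counts also reassure me that dead cells haven't simply floated away. I'd conclude that the washed discs release nothing that detectably reduces survival over three days.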